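A purple ring left in a vial is what stays with me from today's reading. Biofilms are stained, and the dye is dissolved in ethanol for measurement. Treated films can keep more of it, so tight replicates conceal a real increase. In general, repetition cannot reveal a portion that every replicate leaves behind.

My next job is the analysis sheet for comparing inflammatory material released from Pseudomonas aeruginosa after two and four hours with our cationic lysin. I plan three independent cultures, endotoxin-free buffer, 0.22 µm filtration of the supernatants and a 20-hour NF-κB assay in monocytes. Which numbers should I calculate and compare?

I too would be reading only what comes through. My filtrate is the ethanol, and my ring would be whatever stays on the membrane, possibly aggregates of lysin and bacterial debris. Both times could sit neatly at baseline, and I would conclude that neither releases anything.

Filtration can erase this signal, at least for one lysin and strain, and no calculation on filtrates could restore it. I will compare times using unfiltered supernatant, dividing its signal by vehicle. To qualify, each sample must give no colonies from 100 µL, plated with lysin neutralised and incubated at least overnight at 37°C. Matched filtrates get one side column, the share lost: (unfiltered fold − filtered fold) / (unfiltered fold − 1). I will fill that in only when readings are in the linear range and the unfiltered response clearly exceeds baseline.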